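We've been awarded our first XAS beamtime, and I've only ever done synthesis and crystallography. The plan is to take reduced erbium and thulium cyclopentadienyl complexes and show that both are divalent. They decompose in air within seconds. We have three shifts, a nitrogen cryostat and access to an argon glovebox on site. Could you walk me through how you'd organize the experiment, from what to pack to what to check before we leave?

Build the experiment around comparing each complex with its trivalent precursor, in transmission at the L3 edges (Er 8358 eV, Tm 8648 eV). Expect Tm(II) about 7 eV below Tm(III), but Er(II) within about 1 eV of Er(III), because its extra electron usually enters 5d. Erbium therefore needs careful calibration, a check of the edge shape and supporting UV-vis.

Contact the beamline scientist now about holders, safety approval and glovebox quality. Test a loaded holder outside your box at home, since polyimide tape alone is unreliable.

Ship two batches of each complex cold in sealed ampoules. Pack precursors, vacuum-dried boron nitride, mortars, spatulas, an antistatic gun and spare gasketed holders. Calculate loadings for an edge step of 0.5 to 1, typically 15 to 25 mg of complex per square centimeter. Grind cold with boron nitride, seal on site and transfer quickly to the cryostat.

Use the first shift for setup and precursors, the second for reduced samples and a 1:1 Er(II)/Er(III) mixture, and the third for duplicates and deliberately air-exposed controls. Limit damage with an unfocused beam, vacuum and 100 K or below. Collect at least three scans each, with 0.2 to 0.3 eV edge spacing and a simultaneous reference, such as the corresponding oxide. If successive scans change, attenuate the beam and move to fresh spots.

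Before leaving, align and normalize everything in Athena, confirm that duplicates agree and any erbium shift exceeds the reference drift, check sample colors, and copy the raw data. For tris(cyclopentadienyl) erbium, also compare identically smoothed second derivatives. Er(III) has a shoulder that gives an extra minimum 2 to 3 eV below its peak. Its absence supports mostly Er(II), provided the precursor and mixture show it at comparable noise. Tm(II) keeps this shoulder, so check it for a Tm(III) peak instead.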